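To date a species' spread, geneticists count differences between pairs of DNA sequences and fit a model of one expansion. If the counts show two expansion peaks, the model follows the dominant one and may still pass its fit test. Sites with one history then receive very different dates.

Brain imagers measure blood flow by magnetically labelling water, usually assuming that cerebrospinal fluid gives no signal. But labelled water does reach that fluid, and the fit credits it to nearby grey matter, exaggerating flow. In both cases, someone has decided beforehand what exists, and the estimates bend to accommodate the decision.

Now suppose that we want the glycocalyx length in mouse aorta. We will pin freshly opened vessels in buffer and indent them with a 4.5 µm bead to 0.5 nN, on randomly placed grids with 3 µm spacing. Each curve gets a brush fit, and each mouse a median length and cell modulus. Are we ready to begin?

Notice what we have decided beforehand: there is a brush under every touch. A model that cannot answer "nothing here" will describe whatever it meets with the parameters it has.

Excised endothelium has covered and bare patches, two populations treated as one, like the geneticists' peaks. Bare cells often stiffen with depth, and that response, like the fluid's signal, gets credited to the wrong source. Out comes a short brush on a stiff cell. Even our medians will understate length and overstate modulus.

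So we must classify before we interpret. Collect hundreds of curves, and fit a two-component Gaussian mixture to log length and log deep modulus, the modulus near maximum load. The long, soft cluster is covered. Check that the labels map into patches, since the algorithm always finds two groups. Then report each mouse's covered fraction and, separately, the length from its covered sites alone.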